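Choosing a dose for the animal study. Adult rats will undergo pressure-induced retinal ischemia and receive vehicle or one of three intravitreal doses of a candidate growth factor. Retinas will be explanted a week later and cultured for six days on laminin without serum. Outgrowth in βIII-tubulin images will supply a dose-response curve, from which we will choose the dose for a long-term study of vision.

Build the curve from axon counts. After ischemia and injection, explants produce more glia, dozens of which carry βIII-tubulin, whereas untouched eyes yield only a few such cells. Nobody knows how much they add to stained area, so a curve based on area could favor the wrong dose.

1. **Stain every group for GFAP, βIII-tubulin and nuclei.** Tubulin alone cannot separate glia from axons. Include the vehicle group, which also had ischemia and injection.
2. **Conceal the doses.** Tracing involves judgment.
3. **Count tubulin-positive, GFAP-negative fibers passing 200 µm from the edge, all the way around.** This excludes recognizable glia. It is an accepted working method, adopted without a direct comparison with area.
4. **Trace fibers that travel along glia.** Axons often take this route, and a mask that removes all GFAP signal would discard them.
5. **Tabulate glial outgrowth and double-positive cells on their own.** Glia and axons can both increase in one explant.
6. **Average the counts for each retina, plot them against dose, and select from that curve.** The dose you carry forward should be the one that grows axons.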